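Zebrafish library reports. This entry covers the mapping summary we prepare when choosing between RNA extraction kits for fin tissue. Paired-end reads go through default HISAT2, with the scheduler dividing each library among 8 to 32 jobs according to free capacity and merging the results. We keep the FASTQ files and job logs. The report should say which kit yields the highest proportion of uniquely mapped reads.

A quick ranking could credit a kit for unique reads that the scheduler created. Each HISAT2 process learns its own splice sites, which apparently serve mostly to expose alternative placements. Smaller jobs miss some, making multimapped reads look unique.

1. Count aligner processes per library, because jobs sharing a node still learn separately.
2. Align one typical library unsplit and in 8 and 32 chunks, because the effect grows less than proportionally.
3. Compute 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, because alignment rate barely responds.
4. Match unique reads by name and mate, count changed locations, and compare mismatch rates, because uniqueness does not establish accuracy.
5. Investigate reversed or far larger shifts than a percent or two more unique reads and about a tenth fewer secondary alignments. This guide rests on limited human evidence, so zebrafish may differ.
6. Realign every library with the same few multithreaded processes before ranking, because a narrow lead could come from chunking alone.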